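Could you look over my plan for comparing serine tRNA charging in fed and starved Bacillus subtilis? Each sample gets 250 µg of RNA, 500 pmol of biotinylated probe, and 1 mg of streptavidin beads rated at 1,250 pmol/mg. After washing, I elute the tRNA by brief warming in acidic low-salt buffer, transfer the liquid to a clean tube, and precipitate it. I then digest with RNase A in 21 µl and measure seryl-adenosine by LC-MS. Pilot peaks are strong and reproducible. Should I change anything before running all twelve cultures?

Go ahead with your protocol, including the full milligram of beads. Spare bead capacity becomes a concern when RNase is added directly to the pellet in a small volume, where a surplus can cost most of the product signal. You elute the tRNA and move it to another tube first. Your digest therefore contains no beads to hinder the enzyme or hold back its product, and a generous capture margin is reasonable.

1. Process fed and starved cultures side by side, with identical RNA, probe, and bead amounts.
2. Keep the buffers acidic and time the warming consistently, since the aminoacyl bond hydrolyzes readily.
3. Digest and quench as in your pilot, then add the same amount of internal standard to equal aliquots.
4. Add together the 2′ and 3′ seryl-adenosine areas, divide by the standard's area, and multiply by total sample volume over aliquot volume.
5. Confirm that a tube without RNase and one with an unrelated probe are blank.

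You can then compare the normalized signals between the two groups as you intended.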